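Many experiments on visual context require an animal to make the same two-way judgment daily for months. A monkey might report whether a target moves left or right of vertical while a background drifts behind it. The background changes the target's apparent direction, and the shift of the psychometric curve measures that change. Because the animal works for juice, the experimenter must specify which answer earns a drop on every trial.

Place the reward boundary at the animal's estimated perceptual bias. Paying for physical direction teaches it to cancel the illusion. Paying ambiguous trials randomly, always or never also shrinks the measured effect over weeks, because errors on the remaining trials fall mostly on one side, so compensating still pays.

First establish unbiased performance with a neutral background, then interleave all contexts and fit them jointly:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Here x is direction, Φ the cumulative normal, λ the lapse rate, S_c sensory noise, D a shared decision bias, and P_c the perceptual shift, fixed at zero for neutral trials.

Start boundaries at the means of informative priors from earlier sessions or other animals. Once every condition has appeared, update after each trial. Reward "right" above the posterior mean of P_c and "left" below it. Leave D out, so that side preferences still cost juice.

Evidence for this procedure is limited. Verify recovery of known biases in simulated learners, and watch for estimates declining across sessions.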